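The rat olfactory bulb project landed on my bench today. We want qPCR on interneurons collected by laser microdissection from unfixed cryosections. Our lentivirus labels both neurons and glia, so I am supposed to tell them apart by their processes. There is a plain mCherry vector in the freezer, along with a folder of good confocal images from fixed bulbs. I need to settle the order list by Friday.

What will still be visible when I reach the capture scope? Free mCherry seems to escape through freeze-damaged membranes as a section dries, and those fixed images cannot warn me of that.

If I only needed red cell bodies, I would pilot our vector with fresh embedding, precooled slides and sections kept frozen until quick dehydration. That can preserve tdTomato or EGFP somata. But I need processes, so I want the fluorophore joined directly to a multipass membrane protein. I will order ChR2-YFP and check that no 2A or IRES separates the two.

Retention is known qualitatively from mouse dentate gyrus and cultured cells, so one unfixed rat bulb goes first. I will aim to label a tenth of the cells, dry 10–12 µm sections for five minutes, and run 75%, 95% and 100% ethanol for 30 seconds apiece, then xylene for a minute. If I can follow individual processes at 40×, I will collect, verify identity with neuronal and glial markers, and check that channel expression leaves our target genes alone.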